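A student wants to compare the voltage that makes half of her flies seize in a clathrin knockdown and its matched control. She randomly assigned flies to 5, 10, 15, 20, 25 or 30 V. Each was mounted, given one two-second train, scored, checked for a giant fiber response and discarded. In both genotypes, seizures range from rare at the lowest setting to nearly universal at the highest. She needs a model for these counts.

When one fly receives successively stronger trains, early failures can apparently protect it, so not seizing need not imply a high threshold. That design calls for a separate group started higher. Here each fly received one train, so no earlier train could have changed it.

The fraction seizing at voltage V therefore estimates P(threshold ≤ V) directly. Assuming roughly logistic thresholds gives logit(p) = a + bV. Fit this ordinary binomial regression for each genotype. Setting p = 0.5 gives V50 = −a/b. Compare the two values, bootstrapping flies for a confidence interval.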